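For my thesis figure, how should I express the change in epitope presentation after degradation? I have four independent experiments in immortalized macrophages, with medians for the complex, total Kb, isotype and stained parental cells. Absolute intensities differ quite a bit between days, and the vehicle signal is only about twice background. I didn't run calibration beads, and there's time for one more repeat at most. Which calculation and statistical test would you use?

I'd plot background-subtracted fold change. For each day, subtract the stained parental median from both treated and vehicle, then divide treated by vehicle. Assuming the parental cells lack the antigen, don't subtract the isotype too. Daily ratios cancel scaling differences, so you don't need beads.

Run a two-tailed, one-sample t test on the four log2 ratios against zero. Show every point with the geometric mean and 95% confidence interval. Plot total Kb separately and don't divide by it, since extra peptide from an abundant antigen may raise Kb itself, shrinking your apparent effect.

With vehicle only twice background, the denominator is sensitive to error, so put the raw medians in a supplement and check that the conclusion holds without subtraction. If you do the fifth repeat, commit to including it beforehand, and add degrader-treated parental cells to confirm that background stays put. If Kb rose, stain both lines for Kb and Db. A rise only in Kb, and only with antigen, favors peptide supply over general upregulation.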